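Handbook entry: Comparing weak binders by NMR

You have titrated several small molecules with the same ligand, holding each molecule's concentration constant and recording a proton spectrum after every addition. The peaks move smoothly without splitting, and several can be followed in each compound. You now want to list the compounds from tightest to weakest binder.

Most people fit one convenient peak per compound. However, protons on one molecule can give dissociation constants (Kd) different enough to reverse the list.

1. Fit every resolved, nonexchanging proton separately to expose disagreement. With ligand concentration L in excess, use δ = δ₀ + Δδmax·L/(Kd + L).
2. Inspect the curves, because extreme values often come from small or nearly linear shifts. A straight line fixes only Δδmax/Kd and cannot be ranked.
3. If the large, saturating shifts agree, fit one shared Kd per compound, giving each proton its own δ₀ and Δδmax. Unlike averaging, this favors the reliable shifts. Rank these values and show the per-proton spread.
4. If such shifts conflict, check pH, metal binding and reference drift, which also move peaks. Report persistent differences as separate apparent Kd values.
5. Rerank with each proton omitted in turn, since one may decide the outcome. Call any order that changes probe-dependent, and name the proton.
6. Confirm important rankings with another technique. Pooling remains unvalidated for amino acid–nucleotide binding.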